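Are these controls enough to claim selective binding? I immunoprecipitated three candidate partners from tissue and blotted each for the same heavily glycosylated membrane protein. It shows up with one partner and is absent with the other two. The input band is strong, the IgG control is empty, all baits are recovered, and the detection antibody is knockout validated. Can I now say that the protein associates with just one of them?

Not yet. None of those controls shows that your antibody recognizes the molecules bound to the other two partners. They may carry different modifications, making a common interaction look selective.

Split each eluate across replicate blots, each with input and IgG, and add two antibodies to well-separated epitopes away from likely glycosylation sites. For α2δ1 with NMDA receptor subunits, use the α2 N terminus and δ1, because an internal antibody alone can suggest false NR2A specificity. For your protein, the ends may not be the best sites.

Count a partner when both new probes reliably exceed IgG, even if the original stays blank. Say "no detectable association" only when every probe is negative with good bait recovery. Also divide the original antibody's unsaturated signal by your new main probe's. If that varies by partner, reload to match the main signal and see whether the gap remains.

The evidence here is thin, and sugars are only a candidate explanation. You can test whether PNGase F restores the band relative to a mock digest, but you need the independent antibodies either way.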